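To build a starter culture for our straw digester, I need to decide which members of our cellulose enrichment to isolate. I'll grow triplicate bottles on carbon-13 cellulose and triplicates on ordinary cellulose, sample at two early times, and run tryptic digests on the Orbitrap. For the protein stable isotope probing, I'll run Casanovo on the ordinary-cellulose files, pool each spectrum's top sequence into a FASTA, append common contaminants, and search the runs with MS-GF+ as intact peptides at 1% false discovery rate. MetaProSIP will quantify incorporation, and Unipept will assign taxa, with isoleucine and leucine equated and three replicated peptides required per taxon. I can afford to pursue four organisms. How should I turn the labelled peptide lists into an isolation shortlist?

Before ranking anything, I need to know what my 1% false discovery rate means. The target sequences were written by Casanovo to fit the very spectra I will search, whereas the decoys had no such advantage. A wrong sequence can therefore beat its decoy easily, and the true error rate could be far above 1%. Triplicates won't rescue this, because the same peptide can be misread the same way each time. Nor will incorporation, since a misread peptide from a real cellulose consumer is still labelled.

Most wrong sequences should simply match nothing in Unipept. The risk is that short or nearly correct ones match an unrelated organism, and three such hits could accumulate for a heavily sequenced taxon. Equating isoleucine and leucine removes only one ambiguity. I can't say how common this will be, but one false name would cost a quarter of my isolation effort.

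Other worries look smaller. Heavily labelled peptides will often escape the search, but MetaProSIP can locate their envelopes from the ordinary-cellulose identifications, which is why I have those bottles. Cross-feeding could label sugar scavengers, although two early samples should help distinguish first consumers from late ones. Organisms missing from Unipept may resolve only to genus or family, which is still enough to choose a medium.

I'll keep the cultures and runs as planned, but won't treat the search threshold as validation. At which step does the damage become irreversible? If a poor spectrum yields a sequence with two residues swapped, that error enters the FASTA alongside the correct reading from a better spectrum. They share a mass and most fragments, so the error can outscore the truth and take its label to the wrong taxon or none. Cleaning the list afterwards would remove the false name without restoring the real one. The doubtful predictions have to go before MS-GF+ sees them.

I'll start with a database containing only very confident Casanovo predictions, say those above 0.99, plus contaminants. Since I can't know the best threshold in advance, I'll rerun the full search at a couple of looser ones and keep whichever yields the most labelled peptides that both replicate and match credible organisms. Taxa supported by three such peptides will be ranked by early enrichment and labelled fraction. I'll pursue the leading four separate lineages, at whatever taxonomic rank their peptides support.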